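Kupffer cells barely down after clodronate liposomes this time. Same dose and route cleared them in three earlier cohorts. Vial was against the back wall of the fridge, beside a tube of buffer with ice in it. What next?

My best bet is that the liposomes froze. Ice in the neighboring tube means that spot gets below zero, and freezing ruptures the vesicles. The released clodronate is cleared quickly by the kidneys and barely enters macrophages. I'll retire this vial, since remixing won't repair it and a higher dose would be unpredictable. A normal milky appearance wouldn't clear it.

I'll order a fresh vial, plus control liposomes if those shared the shelf, and store them at 4 to 8°C mid-fridge beside a min/max thermometer. Anything else kept along that wall needs checking too.

Before committing another cohort, I'll give two or three mice fresh stock at my usual dose and route, with matching controls, and take livers at 48 hours. Adding two mice on the suspect vial would settle the cause, provided it isn't aggregated, but that's optional. I'll read out F4/80 with CLEC4F or TIM4 on sections, because incoming monocyte-derived cells can hide the loss of residents. Spleen red pulp gives me a second check on depletion.

If fresh stock also fails, delivery is next. Liposomes settle, so I'll bring them to room temperature, invert gently before each draw, and remix the syringe just before injecting. Missed injections should give a mixture of depleted and undepleted mice, whereas a bad vial should fail in all of them. I can check that in this cohort's individual values today, and confirm that the harvest interval matched the earlier runs.

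If delivery is sound and depletion is still poor, I'll send the supplier the lot numbers and ask for a different lot. This cohort goes down as a failed depletion, so I won't use it to conclude anything about Kupffer cell function.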